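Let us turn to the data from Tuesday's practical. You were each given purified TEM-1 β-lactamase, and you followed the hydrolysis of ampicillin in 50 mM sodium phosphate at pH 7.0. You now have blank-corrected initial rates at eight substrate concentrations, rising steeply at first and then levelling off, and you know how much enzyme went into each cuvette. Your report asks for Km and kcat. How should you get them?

A measured Km includes the effect of anything competing for the active site, even the buffer. With KPC-2, phosphate competes with a Ki near 7 mM, so a 50 mM solution inflates Km severalfold, and we would change to dilute HEPES with NaCl. Your enzyme, however, is TEM-1, which phosphate barely affects. Your data can therefore be used as they stand. Fit v = Vmax[S]/(Km + [S]), divide Vmax by the enzyme concentration to get kcat, and state the assay conditions beside your answers.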